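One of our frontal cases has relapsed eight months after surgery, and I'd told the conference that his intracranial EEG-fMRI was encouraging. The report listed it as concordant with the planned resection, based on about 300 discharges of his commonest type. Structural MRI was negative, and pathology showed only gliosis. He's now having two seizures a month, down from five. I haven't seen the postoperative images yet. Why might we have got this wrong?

Most likely the map found one source of spikes within a wider epileptogenic zone, a common problem in MRI-negative frontal epilepsy. Concordance alone doesn't assure seizure freedom. I'd consider these in order:

1. His commonest discharge may not have marked seizure onset. Compare the map with his ictal recordings and analyse the other discharge types.
2. The resection may have spared the peak, since the report only assessed the plan.
3. The true focus may have been unsampled or hidden by electrode dropout. Check coverage and the raw EPI.

Get the postoperative MRI first and overlay the map. Residual target tissue raises the option of extending the resection. If it's all gone, check medication changes and adherence, then repeat video-EEG, with PET or MEG before considering reimplantation.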